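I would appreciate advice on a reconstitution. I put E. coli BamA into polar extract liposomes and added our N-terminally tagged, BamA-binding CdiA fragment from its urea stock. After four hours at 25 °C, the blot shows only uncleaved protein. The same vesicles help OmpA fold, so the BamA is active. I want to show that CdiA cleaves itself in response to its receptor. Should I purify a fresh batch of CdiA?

Remake the vesicles with DMPC first. OmpA folding does not validate a lipid for CdiA, which apparently docks on BamA and inserts without help from its gate. Polar extract gives no detectable cleavage. Saturated C10 to C14 phosphatidylcholines support it, and DMPC works best. Repeat your incubation at a steady 25 °C, with empty DMPC liposomes in parallel, and calculate cleaved/(cleaved + uncleaved). Do not let fear of background put you off this thin bilayer. Expect roughly a tenth cleaved without receptor and about 70% or more with it.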